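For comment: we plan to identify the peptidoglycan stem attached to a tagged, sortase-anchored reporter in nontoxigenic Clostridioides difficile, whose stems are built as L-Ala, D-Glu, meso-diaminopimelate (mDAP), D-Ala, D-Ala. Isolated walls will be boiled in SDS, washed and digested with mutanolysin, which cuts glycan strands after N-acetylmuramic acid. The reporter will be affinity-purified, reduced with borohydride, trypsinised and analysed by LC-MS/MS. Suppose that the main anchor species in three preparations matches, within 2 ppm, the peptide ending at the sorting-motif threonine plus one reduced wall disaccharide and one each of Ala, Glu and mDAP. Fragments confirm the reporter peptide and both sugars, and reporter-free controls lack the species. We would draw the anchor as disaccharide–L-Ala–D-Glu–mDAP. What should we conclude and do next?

An accurate mass establishes composition, so the question is whether another structure could have the same composition and give the same fragments.

One candidate places the single alanine after mDAP, as D-Ala, which is indistinguishable from L-Ala by mass. The attached sugars exclude this. Stems are built outward from muramic acid through L-Ala and D-Glu, so a continuous connection from sugar to mDAP already uses the only alanine. A piece of a cross-linked dimer that kept its disaccharide would need additional residues. The missing D-alanines are unsurprising, since wall enzymes commonly trim stems, although this species cannot show whether trimming preceded anchoring.

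A free muropeptide travelling with the reporter is also a poor explanation. A noncovalent adduct would be heavier by one water molecule than the condensed product, and would have to persist through chromatography or form from coeluting components. An unrelated wall species is excluded by the reporter fragments and the reporter-free controls.

The remaining alternative has the same stem but a different attachment point. Sortase joins the threonine carbonyl to an amine, and the only free amine in this stem is on the mDAP side chain. However, it is a known feature of C. difficile, separate from the stated data, that much of its wall glucosamine is deacetylated. If the matched disaccharide is that form, it offers another amine, and attachment there would give an identical mass. This is unlikely given the usual preference of sortases for peptide acceptors, but merely detecting the reporter and both sugars does not exclude it. The spectra already collected should discriminate, because an ion that has lost glucosamine while retaining both reporter and stem is not expected from a reporter attached through that sugar.

The stem assignment can be accepted with high confidence, and no new experiment is warranted. The anchor should be drawn as disaccharide–L-Ala–D-Glu–mDAP and reported as the main recovered species, with the sugar-loss ion checked in the existing spectra before the threonine bond to mDAP is described as observed.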